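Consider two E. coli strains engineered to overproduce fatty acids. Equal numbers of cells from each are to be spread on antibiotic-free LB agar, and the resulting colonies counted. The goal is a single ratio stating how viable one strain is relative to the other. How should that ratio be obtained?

A cell is counted only if it can form a colony and that colony has already become visible. Let n be the cells plated, p the fraction able to form colonies, and g(t) the share of those colonies visible at time t. The expected count is n × p × g(t). With equal n,

count ratio = (p₁/p₂) × (g₁(t)/g₂(t)).

The wanted ratio is p₁/p₂, so the second factor must equal one. Counting overnight simply assumes that it does. Yet reports put the last new colonies at around five days for some producers and two for a close relative, on plates shifted to room temperature after one night.

Timing cannot stand in for p either, since the slower strain may have a much higher p or an equally low one.

Both g values approach one as the counts flatten. So incubate for one night at 37°C, move the plates to room temperature, and recount daily, allowing four further nights. Take the ratio when neither strain is gaining colonies.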